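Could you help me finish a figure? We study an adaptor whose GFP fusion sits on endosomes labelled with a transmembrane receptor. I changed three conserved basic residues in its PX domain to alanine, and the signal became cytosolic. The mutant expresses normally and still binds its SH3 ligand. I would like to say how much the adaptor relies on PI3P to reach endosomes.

Your triple mutant cannot answer that yet, because residues assigned to a lipid pocket may support protein association. An intact SH3 interaction does not test this.

TKS5 illustrates the risk. In its PX domain, R42A removes detectable phosphoinositide binding but mostly spares MT1-MMP association and endosomal recruitment. R93A mostly spares lipid binding but eliminates the other two. Combining them makes a modest lipid contribution look essential.

1. Make your three substitutions separately.
2. Test each for lipid binding and co-immunoprecipitation with candidate partners, including your marker receptor. Use both the full-length adaptor and its isolated PX domain.
3. Choose mutants that lose just one activity, and measure their intensity in segmented endosomes at matched adaptor and receptor expression.
4. Independently, image wild-type adaptor during 15 minutes in 6 µM SAR405 to deplete PI3P. Also delete any identified partner's cytosolic tail, using cells without the endogenous partner.

Credit lipids to the extent that the selective mutant and inhibitor agree. If the functions prove inseparable, the mutants show only that recruitment needs an intact domain.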